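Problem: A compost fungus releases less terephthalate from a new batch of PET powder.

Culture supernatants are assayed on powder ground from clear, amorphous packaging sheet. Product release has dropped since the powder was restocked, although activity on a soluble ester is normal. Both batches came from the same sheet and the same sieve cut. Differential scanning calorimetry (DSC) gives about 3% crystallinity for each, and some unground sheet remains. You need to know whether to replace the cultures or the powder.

Measure the height of the heat-capacity step at the glass transition in both powders, and compare it with that of the unground sheet. Only the mobile amorphous fraction (MAF), which enzymes attack readily, contributes to this step. Grinding can turn it into a more resistant rigid amorphous fraction (RAF), probably through frictional heat. Neither is crystalline, so matching crystallinities do not clear the powder.

1. Dry the powders and sheet at room temperature.
2. Calibrate the DSC for heat capacity. Scan triplicate 5–10 mg samples from 0 to 300 °C at 10 °C/min. Use the first heating, since melting erases the effects of grinding.
3. Extend the baselines on either side of the glass transition to its midpoint. Divide their separation in W/g by 0.167 K/s to get ΔCp. If relaxation or cold-crystallization peaks intrude, use the reversing signal of a modulated scan.
4. Calculate MAF = ΔCp/(0.405 J/(g·K)). Obtain crystallinity from the melting and cold-crystallization enthalpies as Xc = (ΔHm − |ΔHcc|)/(140 J/g). Then RAF = 1 − Xc − MAF.
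5. Accept a powder only if all three match the sheet. Start with three percentage points for Xc and five for MAF and RAF. These limits are unvalidated, so refine them from replicate scatter. A ΔCp error of 0.02 J/(g·K) alone moves MAF five points.
6. If MAF has fallen and RAF has risen beyond uncertainty, replace the powder. Pre-freeze fresh sheet in liquid nitrogen, keep it cold while grinding, and repeat the check.

Poorly cooled grinding may cost about half the degradation, but the evidence is thin and particle size may contribute. Test your limits by giving one supernatant pre-frozen and uncooled powders of the same sieve cut and seeing whether release follows MAF. DSC can also miss damage confined to particle surfaces, so assay the old and new powders side by side before discarding cultures.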